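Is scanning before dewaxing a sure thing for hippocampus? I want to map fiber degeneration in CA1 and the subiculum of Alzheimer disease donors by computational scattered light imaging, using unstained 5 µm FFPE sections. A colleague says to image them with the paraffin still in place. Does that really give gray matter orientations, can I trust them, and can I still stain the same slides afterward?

Yes, it gives gray matter orientations in at least some human sections of exactly this type. And yes, the loss your colleague is avoiding occurs in hippocampus: after xylene, unstained gray matter fades into noise while white matter stays readable. You could mistake that for degeneration.

Scan the dried, waxed section with a much shorter exposure than usual. One rig uses 7 ms in place of 125 ms, but tune yours to avoid clipping. On your first control slide, look in CA1 for clean peak pairs that agree locally and do not run along knife marks.

Yes, you can also stain and rescan. Both H&E and Luxol fast blue restore some gray matter orientations, so stained slides can be useful even though you may not get everything back.

What nobody can promise yet is that the angles in wax match an independent measurement. They do look broadly like the angles after staining.

Scan your Alzheimer and control sections in paraffin, compare them at that stage, and stain afterward.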